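In healthy human serum, the most abundant form of ANGPTL3 is full-length monomer, yet ANGPTL3 must form trimers to inhibit endothelial lipase (EL) in vitro. A total ANGPTL3 immunoassay counts both forms, so it reads far above the trimer concentration. This is easy to miss because cultured cells secrete mostly trimer, and both forms look full length on denaturing blots. Mutants that cannot trimerise lose most or all EL inhibition, so serum monomer is probably inactive too.

When your question concerns EL inhibition, measure trimers with the same monoclonal antibody on both sides of the sandwich. Use biotinylated clone 1G12 for capture and ruthenium-labelled 1G12 for detection on streptavidin Meso Scale Discovery plates. Capture occupies a monomer's only epitope, so monomer gives little signal. Calibrate with verified trimer and standardise feeding state. Measure the ANGPTL3/8 complex separately, because it inhibits EL about as well as ANGPTL3 trimers do.

To validate another clone, spike serum separately with wild-type trimer and the monomeric L124A mutant, then fractionate by size. Both should raise total ANGPTL3, in different peaks, but only wild type should clearly raise the same-antibody signal; otherwise, fix the reagents first. To test your usual assay, compare it with the trimer assay on unspiked samples from each group, using one trimer calibrator. If they agree, keep it. If it reads much higher, report trimers separately, though cleaved fragments may explain part of the gap.

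Where the monomer arises is unknown. If it forms during clotting or storage, serum readings understate trimers in the body. Before relying on banked serum, compare stored serum with immediately assayed plasma from the same draw, checking recovery of added trimer. If plasma has a higher trimer share, use fresh plasma. Similar shares argue against storage losses but do not prove that monomer circulates.

The gap is established for one total assay and 1G12 in healthy serum, fasted or fed. The trimer share is fairly stable there, so total ANGPTL3 may still track trimers, but disease or treatment could change that. The trimer assay may miss heavily cleaved trimers and is not a validated predictor of EL inhibition in the body.

Keep a total assay for confirming protein deficiency or knockdown, comparing secretion of mutants, or dosing fresh wild-type culture medium. To estimate the serum ANGPTL3 that can inhibit EL, measure trimers and ANGPTL3/8.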